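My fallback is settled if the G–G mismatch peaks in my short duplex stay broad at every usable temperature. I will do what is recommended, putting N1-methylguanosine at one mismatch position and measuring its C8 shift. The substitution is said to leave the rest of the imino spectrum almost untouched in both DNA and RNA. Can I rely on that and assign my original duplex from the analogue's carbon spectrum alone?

The natural move is to see a downfield C8 and declare the original base syn, but that shift describes only the methylated molecule. The methyl blocks the Watson–Crick edge and could itself push the guanine into syn. I would get the same carbon result whether I had trapped an existing state or made a new one, and good behaviour in other duplexes cannot tell me which happened in mine.

The check is cheap. I will put both duplexes in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4, record their imino spectra at 10°C, and overlay them.

The methylated guanine's imino will be absent simply because that proton has been replaced, so its loss says nothing about bonding. The other peaks are what count. If they hardly change, that supports trapping of a state my duplex already had. If changes are widespread, the analogue may not represent it.

I will keep some unmodified sample back and transfer the syn assignment only if the overlay holds.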